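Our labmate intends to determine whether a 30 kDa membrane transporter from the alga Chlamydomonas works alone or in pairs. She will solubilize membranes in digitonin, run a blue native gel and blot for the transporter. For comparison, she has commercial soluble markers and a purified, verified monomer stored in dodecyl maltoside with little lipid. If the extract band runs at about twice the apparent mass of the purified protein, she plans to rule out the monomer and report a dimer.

That comparison cannot exclude a monomer, because the samples differ in detergent and lipid. A membrane protein carries both into the gel, and they can account for much of a small protein's apparent size. On blue native gels, the yeast carrier AAC3 can roughly double in apparent mass while remaining a monomer. Should the algal transporter respond similarly, sample preparation alone would produce her dimer. Native gel results also differ between labs, so she needs to make the comparison under her own conditions.

1. She should record the extract's detergent, its concentration and its ratio to membrane material, and hold these constant.

2. She should bring the purified monomer into matching detergent and lipid. Alternatively, she can spike it into the extract, which supplies those conditions directly. A small tag, or an extract lacking the transporter, will let her distinguish the added protein.

3. She should load the original standard, the matched or spiked standard and the untouched extract on one cold gel. A dilution series of the purified protein will show whether it gives extra bands by itself.

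4. She should blot the full length of every lane and compare the extract band with the matched standard. The soluble markers should not decide the assignment.

5. If the standard moves up to the extract band, she should keep the monomer as a candidate, although a match does not prove identity. If the extract band remains higher, she should consider both a second copy and a different partner.

6. In either case, she should express two differently tagged copies and test whether immunoprecipitating one recovers the other from fully solubilized membranes, with single-tag samples as controls.

The review's decision is to add the spiked lane and the binding test, and to report a dimer only if both point to one.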